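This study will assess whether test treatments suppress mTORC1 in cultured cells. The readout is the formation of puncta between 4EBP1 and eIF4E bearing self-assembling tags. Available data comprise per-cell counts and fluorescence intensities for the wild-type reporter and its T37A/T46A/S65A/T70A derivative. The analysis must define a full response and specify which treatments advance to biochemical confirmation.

Puncta counts from the four-site derivative still rise under mTORC1 inhibition. It will therefore neither define full response nor exclude treatments, and those scoring in both lines will advance. The constitutive reference will instead carry alanine at all 4EBP1 serines and threonines, with alanine substitution of RAIP as a less established alternative.

Because agreement among laboratories is incomplete, the analyst will first quantify each construct's response to 50 nM Torin1 over approximately 12 hours, within matched intensity bins. Acceptance of the reference requires equally high scores with vehicle and inhibitor.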